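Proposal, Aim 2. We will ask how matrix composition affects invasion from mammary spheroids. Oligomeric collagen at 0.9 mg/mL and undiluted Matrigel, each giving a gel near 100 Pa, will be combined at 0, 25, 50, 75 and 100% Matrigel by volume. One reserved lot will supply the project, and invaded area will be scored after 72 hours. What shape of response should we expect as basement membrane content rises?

Review. Variation between Matrigel lots is the customary objection, but your reserved lot disposes of it.

I am more interested in the assumption that a property shared by two ingredients survives their mixing. When two network-forming materials share a fixed volume, each thins the other, and a network generally loses stiffness faster than it loses concentration. Two half-strength networks can therefore add up to much less than one whole.

Your three blends contain 0.68, 0.45 and 0.23 mg/mL collagen, and halving collagen alone lowers its storage modulus, G′, roughly four- to eightfold. The Matrigel is probably too dilute to compensate, and may interrupt connections between fibrils too. Any peak or trough in invasion midway along the series would be credited to ligands, when the cells might be responding to a softer, poorly connected gel.

I can't predict the invasion curve, but expect G′ to hold at about 25% Matrigel, fall below both pure gels at 50–75%, and recover at 100%. The evidence is limited to one formulation, so locate the dip in your own materials. Set each composition on the rheometer for 30 minutes at 37 °C, at least in triplicate, and compare G′ at 1 Hz and 1% strain. Treat invasion in softened blends as confounded. To avoid thinning the collagen, use a stronger stock to keep it at 0.9 mg/mL in every blend, then measure again, since those gels may be stiffer.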